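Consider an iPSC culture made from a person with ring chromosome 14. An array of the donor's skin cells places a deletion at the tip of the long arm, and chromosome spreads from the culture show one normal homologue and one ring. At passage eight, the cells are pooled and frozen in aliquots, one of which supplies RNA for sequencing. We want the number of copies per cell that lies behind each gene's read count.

The normal homologue contributes one copy of a segment. The ring's contribution is unknown, because exchange between its sister chromatids can cause breakage during division. A broken ring may close again, so its shape in a spread does not establish its content, and the donor array predates any such event.

If a fraction f of cells has lost the segment, mean copy number is C = 1 + (1 − f) = 2 − f. An array against diploid DNA ideally reports L = log2(C/2). Therefore C = 2 × 2^L and f = 2 − C. For example, L = −0.42 implies about 1.5 copies, or loss in half the cells.

Since f can vary with both line and passage, L must come from the very harvest that supplied the RNA. Run a SNP array on another frozen aliquot, calibrate noise and compression on known regions, and assign integers only where they fit.

The expression for f assumes simple loss. Values of C above two indicate gains. Two copies with chromosome-wide homozygosity indicate that a duplicated normal homologue has replaced the ring, restoring even the deleted tip.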